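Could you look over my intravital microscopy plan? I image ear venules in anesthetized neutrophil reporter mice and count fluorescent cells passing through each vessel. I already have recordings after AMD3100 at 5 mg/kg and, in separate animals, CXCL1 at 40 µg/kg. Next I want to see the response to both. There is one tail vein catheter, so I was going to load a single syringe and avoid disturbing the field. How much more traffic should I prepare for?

A single bolus could cost you the mouse, and you might wrongly blame the anesthetic. Those doses given simultaneously can be rapidly fatal even in wild-type animals, whereas spacing them has been tolerated.

Record your baseline, deliver AMD3100, and flush the catheter with saline so that none remains to enter with the next injection. Wait 20 minutes before delivering CXCL1, and call that time zero. Give comparison animals matching injections and flushes, with vehicle replacing omitted agents.

Prepare for blood neutrophils at roughly 10 to 14 times baseline. The effects are about additive, so expect no more than around twice your single-agent response. Vessel traffic also depends on flow, so confirm it with small blood samples before dosing and at one, two and three hours.

Support for the hazard is limited, and other labs' experience is mixed, so your preparation may behave differently. Test the spaced schedule in a few mice with preset humane endpoints. Monitor them continuously after CXCL1, and stop to reassess dose, route and interval if they deteriorate.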